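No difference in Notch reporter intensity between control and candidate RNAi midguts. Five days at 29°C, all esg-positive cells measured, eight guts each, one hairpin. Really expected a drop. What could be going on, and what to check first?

My best bet is that averaging all esg-positive cells hides the effect. Notch is active mainly in enteroblasts, so stem cells dilute the signal. First replot your existing images as per-cell distributions, and compare the fraction of reporter-high cells per gut.

Next, the hairpin may be weak. Check knockdown by antibody or qPCR on sorted progenitors, and try a second hairpin. Stable GFP or β-gal can also outlast signalling, so extend to ten days or use a destabilised reporter. If you expected the drop in stem cells, use E(spl)mβ-lacZ, which detects their weak Notch activity. Su(H)GBE-lacZ (NRE-lacZ) is already at background there.

Run Notch RNAi alongside, expecting reporter loss and clusters of Delta-positive or Prospero-positive cells. If that fails, troubleshoot induction and the readout. If it works and your knockdown is confirmed, the candidate may be dispensable here, which mutant clones would test.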